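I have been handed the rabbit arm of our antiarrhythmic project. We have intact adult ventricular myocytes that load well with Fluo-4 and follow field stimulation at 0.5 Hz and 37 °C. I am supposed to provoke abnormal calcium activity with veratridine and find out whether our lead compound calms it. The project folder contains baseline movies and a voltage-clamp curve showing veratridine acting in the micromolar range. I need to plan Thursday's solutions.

I must first titrate veratridine from nanomolar levels against the number of unpaced transients. The curve in the folder could mislead me a hundredfold or more. Without a pipette controlling voltage and sodium, a few persistently open channels can add sodium every beat, probably loading calcium through sodium/calcium exchange. Once a cell hypercontracts irreversibly, I cannot test rescue.

About 20 nmol/L can disturb paced mouse cells within minutes. That figure is thinly supported, and my species and pacing rate differ, so it only tells me where to begin. I will pick regularly beating cells, back off if they drift toward hypercontracture, and creep upward if nothing happens. I want sustained events and survival to the end.

Each cell will then see baseline, veratridine, added compound, and veratridine alone again, for over two minutes apiece. I will film each last 50 seconds at 20 Hz or faster and count peaks outside logged stimulus times. Suppression is 1 − (mean count with compound)/(mean count with veratridine alone). If events fail to return after compound washout, I cannot exclude rundown.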